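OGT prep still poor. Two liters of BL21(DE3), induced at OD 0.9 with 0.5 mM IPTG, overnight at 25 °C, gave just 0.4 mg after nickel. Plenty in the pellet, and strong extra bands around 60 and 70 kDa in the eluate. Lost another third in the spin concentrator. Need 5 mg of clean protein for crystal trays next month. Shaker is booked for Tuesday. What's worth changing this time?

Induce colder and more gently, since the pellet suggests folding is your main limit. The extra bands are probably GroEL and DnaK, although the nickel binders GlmS and ArnA, or OGT fragments, also fit. An anti-His blot will flag tagged fragments.

- On Tuesday, grow 4 to 6 liters from fresh transformants to OD 0.6, cool to 16 °C, then induce with 0.1 to 0.2 mM IPTG for 18 to 20 hours.
- Lyse thoroughly, since unbroken cells mimic insolubility. Use 25 mM Tris pH 8, 250 mM NaCl, 5% glycerol, 0.5 mM TCEP and 20 mM imidazole.
- Use only 1 to 2 mL of resin. Wash with 5 mM ATP, 10 mM magnesium chloride and 50 mM KCl to release chaperones, then 40 mM imidazole. Finish with gel filtration, adding anion exchange if the bands persist.
- Remove imidazole before concentrating, and mix between five-minute spins. Cloudiness suggests aggregation, while loss from a clear solution warrants checking the filtrate and changing membranes.

Compare soluble fractions before purifying everything. If there's little improvement, try ArcticExpress at 12 °C or a cleavable SUMO fusion. If you're making full-length human OGT and don't need all the repeats, start cloning the 4.5-TPR construct (residues 313 to 1031) now, as it's the established crystallization construct.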